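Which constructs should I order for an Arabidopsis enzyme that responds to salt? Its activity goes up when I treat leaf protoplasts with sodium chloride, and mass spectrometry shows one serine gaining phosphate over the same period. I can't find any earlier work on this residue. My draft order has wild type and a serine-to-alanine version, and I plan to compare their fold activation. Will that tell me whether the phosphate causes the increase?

Best answer: Add a glutamine version and an empty vector. If alanine happens to kill your enzyme, you will get a flat response that looks just like the result you hoped for, and plotting fold activation will hide the collapsed baseline.

Mammalian PLD1 is the cautionary example. S505A reportedly has no basal lipase activity, whereas S505Q loses the phosphorylation site and still works, so S505Q is the one to use. That is slim evidence for a plant protein, which is why you should try both.

Start with untreated protoplasts at equal construct expression. Subtract the vector activity from everything, then divide each mutant by wild type. Pick whichever comes out near one within replicate error, even if it is the bulkier glutamine. Settle this before looking at salt responses. If neither retains activity, these mutants can't answer your question, and the site might even need phosphate at rest.

Then add salt and show absolute rates beside fold changes. An intact baseline without the increase supports your idea, as long as the kinase still activates and the mutant's phosphorylation drops.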